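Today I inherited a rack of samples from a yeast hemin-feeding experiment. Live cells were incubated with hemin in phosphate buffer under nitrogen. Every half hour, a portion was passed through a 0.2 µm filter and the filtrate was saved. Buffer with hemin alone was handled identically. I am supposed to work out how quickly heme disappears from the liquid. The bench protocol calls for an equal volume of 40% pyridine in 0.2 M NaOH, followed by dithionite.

Is there any reason for me to weaken that reagent? There would be if I were extracting whole yeast to learn how much hemin they had reduced. In that setting, 40% pyridine makes ferrous heme accumulate, probably because injured cells spill reductants. I would then use 10% in 0.2 M NaOH for a minute or two and go to 20% after spinning the cells out.

My tubes hold filtrate, however, so there are no cells to injure. I also need only the amount of heme remaining, whatever its oxidation state. I'll follow the bench protocol as written.

I'll mix sample and reagent one to one, reduce fully with dithionite, and scan from 500 to 600 nm against a blank. In a 1 cm cuvette, 1000 × baseline-corrected A557 / 34.7 gives micromolar heme, which I'll double to account for the reagent. Then I'll plot concentration against sampling time. The hemin-only series will show how much was lost to tubes and filters, so I won't credit that loss to the yeast.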